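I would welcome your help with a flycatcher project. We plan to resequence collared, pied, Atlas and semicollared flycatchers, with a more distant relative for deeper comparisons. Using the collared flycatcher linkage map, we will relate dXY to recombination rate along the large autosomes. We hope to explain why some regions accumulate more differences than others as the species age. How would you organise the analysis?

I would begin by asking whether chromosome centres tell the same story as complete chromosomes. In great apes there is a chromosome where they do not. Divergence–recombination covariance is increasingly positive with older splits overall, but increasingly negative in the middle half, because rapidly diverging, highly recombining ends dominate the total. The picture across laboratories is mixed, so treat this as a reason to examine your birds.

Calculate that covariance for each species pair in 1 Mb windows, first using everything and then omitting a quarter of the length at either end. Regress each series on split time.

Next, bootstrap runs of neighbouring windows, using the same runs for every pair, since your comparisons overlap in both sequence and ancestry. Repeat with the central 60% and 40%.

A sign change is supported when the complete chromosome's slope interval sits above zero and all central intervals sit below. One that straddles zero leaves the matter open, and a negative slope alone does not identify selection. Present the slopes together, and seek separate explanations for centres and ends wherever the change is supported.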